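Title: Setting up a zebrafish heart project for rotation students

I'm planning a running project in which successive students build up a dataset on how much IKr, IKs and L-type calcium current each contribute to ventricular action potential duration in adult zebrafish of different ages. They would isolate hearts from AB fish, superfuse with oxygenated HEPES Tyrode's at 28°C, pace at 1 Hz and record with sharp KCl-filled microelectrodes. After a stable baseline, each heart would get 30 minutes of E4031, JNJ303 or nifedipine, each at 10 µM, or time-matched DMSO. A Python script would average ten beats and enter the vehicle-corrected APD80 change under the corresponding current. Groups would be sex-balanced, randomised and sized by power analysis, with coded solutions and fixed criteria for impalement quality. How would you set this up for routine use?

The script will turn each drug response into a statement about one current, so what matters is what these compounds do in a fish ventricle. DMSO effects, rundown and gradual KCl leakage should appear in your time-matched hearts. Nifedipine degrades in light, but ordinary shielded handling covers that, and 10 µM leaves some margin. Its suppression of contraction should, if anything, help impalements hold.

JNJ303 worries me more. Its potent block of mammalian IKs depends on KCNE1 being assembled with KCNQ1, and channels lacking that subunit are much less sensitive. You cannot assume that zebrafish ventricular channels have the same composition, or that it stays constant with age. A flat response could therefore be recorded as no IKs when the current was simply unblocked. At 10 µM, any incidental IKr or calcium channel block would also be filed under IKs. Vehicle subtraction reveals neither error, and successive students would reproduce both faithfully.

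Pacing is the other concern. An intact heart at 28°C often beats spontaneously at roughly 1.5 to 2.5 Hz, so a 1 Hz stimulus may never control it. E4031 and nifedipine also affect pacemaking and atrioventricular conduction, which would mix rate changes into your APD80 changes. Strong IKr block may additionally cause afterdepolarisations or missed beats that averaging would conceal.

I would make two changes before handing this over. First, make the IKs column conditional on a voltage-clamp pilot in young and old ventricular myocytes, checking that JNJ303 blocks the slow current identified with a chemically unrelated KCNQ1 blocker while sparing IKr and calcium current. Until then, label that column as JNJ303 response. Second, pace ventricles with the atrium removed, accepting only recordings with one fully repolarising action potential per stimulus and logging failures as outcomes. I am fairly confident that the pacing risk is real. I am less sure that JNJ303 will fail, but the risk of accumulating years of misleading zeros justifies testing it first.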